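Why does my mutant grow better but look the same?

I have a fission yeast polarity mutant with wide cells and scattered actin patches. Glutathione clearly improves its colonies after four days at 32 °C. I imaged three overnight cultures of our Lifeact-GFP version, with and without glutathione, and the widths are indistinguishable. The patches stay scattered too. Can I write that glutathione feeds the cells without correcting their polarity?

Best answer: Not yet. Lifeact alters actin dynamics and can itself partly correct a mutant's shape. Both your groups may have started partly rescued, leaving little for glutathione to change. Scattered patches do not clear the reporter, because shape can improve while patches stay dispersed.

1. Start with untagged cells. Stain with calcofluor and separately score width at the septum, septum curvature, septum number and staining intensity. Check growth in those same cultures, since a benefit on plates may be absent overnight in liquid.

2. Compare wild type and mutant, each with and without Lifeact and with and without glutathione. This is the essential comparison, and growth assays cannot replace it. If the untreated mutant looks more normal with Lifeact, the reporter is suppressing the defect.

3. For each biological replicate, calculate rescue = untreated width − treated width. Then calculate masking = untagged rescue − tagged rescue, and report its mean with a confidence interval. If Lifeact shifts the baseline or response, rely on untagged cells and examine actin with phalloidin.

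4. Delete a glutathione-degrading enzyme and measure growth across twofold dilutions. If breakdown products provide the benefit, the required dose should rise. Stronger rescue suggests that intact glutathione acts. No change is ambiguous, because other breakdown steps may suffice.

5. Repeat the imaging in that background at an effective dose, since an effect on shape may appear only when degradation is impaired. Include untreated double mutants, as the deletion alone can improve morphology.

6. Supply the breakdown products and, separately, delete the importer. If intact glutathione acts inside cells, the products should rescue poorly and importer loss should abolish rescue.

The evidence for masking is qualitative and limited to one mutant, with no demonstrated restoration of patches. Even confirmed masking would not prove a shared mechanism. If clearly defective untagged cells grow better without structural improvement, Lifeact does not explain your result.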